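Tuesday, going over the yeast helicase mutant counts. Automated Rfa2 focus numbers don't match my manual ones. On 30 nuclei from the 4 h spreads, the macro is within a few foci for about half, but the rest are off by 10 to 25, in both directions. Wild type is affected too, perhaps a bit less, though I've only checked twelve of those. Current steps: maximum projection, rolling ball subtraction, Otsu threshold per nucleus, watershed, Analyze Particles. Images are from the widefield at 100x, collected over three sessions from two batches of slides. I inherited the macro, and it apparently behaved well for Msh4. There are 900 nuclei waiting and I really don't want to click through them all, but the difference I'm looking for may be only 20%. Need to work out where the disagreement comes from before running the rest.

My best bet is per-nucleus Otsu, since errors go both ways. Rfa2 brightness probably varies more than Msh4, so bright foci raise the threshold and hide dim ones, while nearly empty nuclei get their background counted. I'll overlay masks on the ten worst and check:

1. Missed dim foci or counted haze means thresholding. I'll try a 1 pixel Gaussian blur and Find Maxima, with fixed prominence.
2. Merged or split foci implicate watershed, which Find Maxima also replaces.
3. Errors tracking session or slide batch mean prominence needs scaling to background noise.

If there are large Rfa2 clumps in DAPI-poor regions, I'll mask and score them separately, keeping those nuclei. They can form without resection and could skew Otsu or split into false foci.

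I'll also recount ten blind to measure my own scatter, then validate on 30 fresh nuclei per genotype across sessions. Scatter averages out over 900, but genotype-dependent bias won't. If that exceeds about 5%, I'll hand-count 100 each, blind.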